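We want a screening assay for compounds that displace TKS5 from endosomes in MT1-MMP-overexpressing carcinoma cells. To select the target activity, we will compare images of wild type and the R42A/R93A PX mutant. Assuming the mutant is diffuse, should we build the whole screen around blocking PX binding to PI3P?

That diffuse image arises from a mutant missing two functions, lipid binding and MT1-MMP association, so it can't select your target. R42A alone abolishes lipid-strip binding while preserving the association and most recruitment. R93A alone preserves most strip binding but eliminates both association and recruitment. PI3P does contribute, but a lipid-only screen would overlook a required input.

Compare both singles with wild type and the double by strips, co-immunoprecipitation and endosomal intensity. Then screen on endosomal intensity in cells, and sort the hits by whether they disturb lipid binding or MT1-MMP association.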